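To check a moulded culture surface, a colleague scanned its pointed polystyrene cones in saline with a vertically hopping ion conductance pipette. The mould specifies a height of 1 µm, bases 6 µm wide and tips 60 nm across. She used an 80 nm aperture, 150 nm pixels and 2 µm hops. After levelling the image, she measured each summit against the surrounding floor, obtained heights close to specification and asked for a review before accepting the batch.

Most people would start by subtracting floor from summit, and here that is correct. Pointed features can vanish when a tiny apex sits on walls almost parallel to the pipette, because the current stays above the setpoint until the substrate is near. These cones rise only 1 µm over a 3 µm radius, putting their flanks about 71° from vertical. Such slopes face the opening and stop the pipette normally, and narrowly missing an apex costs little height. Her vertical scan is adequate, and she can accept the batch.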